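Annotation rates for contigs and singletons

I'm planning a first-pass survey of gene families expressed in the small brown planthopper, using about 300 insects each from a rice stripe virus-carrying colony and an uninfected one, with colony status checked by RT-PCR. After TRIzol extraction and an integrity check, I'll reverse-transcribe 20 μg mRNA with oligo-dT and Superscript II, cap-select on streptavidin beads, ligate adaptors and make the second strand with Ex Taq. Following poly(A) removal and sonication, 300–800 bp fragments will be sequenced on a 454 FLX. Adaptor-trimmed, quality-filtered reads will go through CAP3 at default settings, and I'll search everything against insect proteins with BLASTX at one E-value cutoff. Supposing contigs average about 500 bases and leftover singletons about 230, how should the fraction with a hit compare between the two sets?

Contigs should have a clearly higher fraction with a hit. A 500-base contig can encode about 165 amino acids, against about 75 for a 230-base singleton, so it is more likely to include conserved coding sequence and pass a fixed E-value cutoff. Assembly also corrects many of the 454 homopolymer errors that shift reading frames, and it favours abundant transcripts, which tend to be well conserved.

To reverse that, contigs would have to be dominated by sequence with no insect protein match, such as untranslated regions, ribosomal RNA or viral RNA. However, oligo-dT priming and cap selection deplete ribosomal RNA, and abundant ribosomal or viral reads collapse into only a few contigs. Sonication samples along the cDNA, and short singletons are more likely than contigs to fall entirely within an untranslated region.

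The expectation therefore holds. Contigs will annotate at the higher rate, and the lower singleton rate will mostly reflect shorter, less accurate sequence, so it should not be read as an excess of novel genes.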